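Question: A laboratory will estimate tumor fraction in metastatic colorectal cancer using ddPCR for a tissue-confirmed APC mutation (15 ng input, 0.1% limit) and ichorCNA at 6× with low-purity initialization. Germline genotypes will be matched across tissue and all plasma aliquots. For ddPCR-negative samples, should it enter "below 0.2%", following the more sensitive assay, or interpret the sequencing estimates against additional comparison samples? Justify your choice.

Model answer: Sample swaps are the obvious concern when assays are combined, but genotype matching covers them. The weightier issue is that one option lets a narrow test overrule a broad one. Sensitivity describes how little of a target can be found, and offers no assurance that the target represents everything of interest.

The narrow target here is a single APC mutation. Plasma can test negative for it yet show considerable genome-wide tumor signal. Heterogeneity, clonal evolution and assay failure are possible reasons, none of them established. Entering "below 0.2%" could therefore understate some patients' tumor fractions many times over. Accepting every sequencing value would also mislead, because ichorCNA can plateau near 5% even with these settings. In many other datasets it falls below 3% or to zero, and zero does not exclude tumor DNA.

The laboratory should take the second course, since the ddPCR limit sets no upper bound on tumor fraction. It should measure its floor with healthy samples withheld from the reference panel and patient samples independently known to have low burden. Both are needed, as healthy plasma can score about 1% while patient plasma levels off at 3–5%. Values on a plateau should be entered as unquantifiable, and those well above it as plausibly real.

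For the latter, the chance of sampling no mutant molecules is about exp(−300 × nanograms × expected allele fraction). A 12% estimate implies an allele fraction near 0.06 for a diploid heterozygous mutation, giving exp(−270), so low input could not explain the miss. Such samples should be checked against tissue copy number, adjacent draws and clinical course.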